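Catheter pieces implanted under rodent skin are used to find out whether antibiotics kill biofilm. Working drugs can fail in intact tubes, probably because host tissue blocks the way in, so the tubes are split beforehand. Whenever bacteria are walled off, an assay may fail to engage them.

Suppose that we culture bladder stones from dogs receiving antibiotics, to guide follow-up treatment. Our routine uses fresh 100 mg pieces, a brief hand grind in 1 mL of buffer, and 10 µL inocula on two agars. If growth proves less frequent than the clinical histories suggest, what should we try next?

These bacteria are also shut away, which favours false negatives. Stone chips may act like the blocked tubing, here preventing exit, and infected dogs could be overlooked. We cannot open the material before colonization, so we must do it without killing the occupants.

In human kidney stones, counts near the plating limit make homogenization decisive, and brief bead beating appears to free more cells than it destroys. Test whether this extends to dogs:

1. Randomize equal-mass pieces to grinding or beating, each in 1 mL.
2. Beat once with metal beads for 15 seconds at about 8,000 rpm.
3. Plate 10 µL, alongside blanks, and incubate for 48–72 hours.
4. Switch if extra positives consistently favour beating and blanks stay clear.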